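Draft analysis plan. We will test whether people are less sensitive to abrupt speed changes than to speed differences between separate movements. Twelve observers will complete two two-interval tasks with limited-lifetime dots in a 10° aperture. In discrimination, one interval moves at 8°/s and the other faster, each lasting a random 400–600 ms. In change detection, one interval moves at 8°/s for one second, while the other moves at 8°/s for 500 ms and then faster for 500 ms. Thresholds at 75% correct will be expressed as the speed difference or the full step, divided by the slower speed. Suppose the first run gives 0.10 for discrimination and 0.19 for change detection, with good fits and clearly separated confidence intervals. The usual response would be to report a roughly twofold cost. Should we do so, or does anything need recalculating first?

The first thing that could manufacture a factor of two is the definition of threshold, for instance if one task used the deviation about a mean speed and the other the whole difference. You use the full difference over the slower speed in both, so your thresholds correspond to increments of 0.80 and 1.52°/s on the same base. Both tasks also have two intervals and a 75% criterion, so no conversion between procedures is needed.

Exposure could matter, since the change intervals last twice as long. But the faster speed is shown for 500 ms in one task and an average of 500 ms in the other. In fact, the second halves of your change intervals reproduce the discrimination task, with 8°/s in one and the faster speed in the other. An observer who could isolate those halves should do about equally well in both.

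It is tempting to notice that averaging over the changing interval halves 0.19 to 0.095, almost exactly the discrimination threshold. Yet if people blend the speeds before and after the step, that is an explanation of their poor sensitivity, and rescaling would remove the very effect you are measuring. Likewise, comparing the halves within each interval might add noise, but your display doesn't force that strategy.

What about duration being randomised only in discrimination? That weakens distance as a cue there, while limited dot lifetimes restrict tracking in both tasks. Any remaining benefit from fixed timing would favour change detection, so it is unlikely to create your cost. The aperture and type of dots are shared.

I'm confident that nothing needs recalculating. With the fits and intervals you describe, report that thresholds for abrupt speed increases were about 1.9 times those for separate movements, a roughly twofold cost under these conditions.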